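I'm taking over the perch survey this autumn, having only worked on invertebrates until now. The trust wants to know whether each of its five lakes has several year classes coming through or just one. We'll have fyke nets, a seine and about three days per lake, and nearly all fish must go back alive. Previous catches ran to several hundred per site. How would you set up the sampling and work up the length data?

I'd build a length frequency histogram for each lake and check it by ageing a subsample. Lengths usually separate the youngest classes, but older or stunted perch overlap so much that one peak can hide several ages.

1. Survey all five lakes within a few weeks, ideally September to early October, with equal effort. Sort out permits first, and disinfect and dry gear between lakes.

2. Set six to eight fykes with otter guards for two nights across different habitats, lifting each morning. Add four to six seine hauls with roughly 5 mm mesh to catch the young of the year.

3. Aim for 200 to 300 fish per lake, recording fork length to the millimetre, gear and net. If fry swamp a haul, measure a random 100 and count the rest. Use aerated tubs, mind the spines and gill covers, and give larger fish a small fin clip, if permitted, to spot recaptures.

4. Take a few scales from five to ten fish per 10 mm class, below the lateral line by the pectoral fin tip. Keep casualties for opercular bones and otoliths, since scales underestimate the age of old perch. Have an experienced reader check a batch.

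5. Plot histograms with 5 mm bins by lake and gear, avoiding smoothed curves that can merge peaks. Autumn young of the year are usually around 50 to 90 mm.

6. Build an age-length key for each lake to assign ages to the whole catch. The FSA package in R does this. Mixture models are an alternative if you can't get ages, but only where peaks are distinct.

Report which year classes are present, which dominate and which seem missing. Both gears select by size, so catch proportions are only a rough guide to abundance. Perch naturally have strong and weak years, so one dominant class needn't mean trouble. If a lake seems to have only one, ask to take 10 to 20 fish for otoliths and resurvey next autumn.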